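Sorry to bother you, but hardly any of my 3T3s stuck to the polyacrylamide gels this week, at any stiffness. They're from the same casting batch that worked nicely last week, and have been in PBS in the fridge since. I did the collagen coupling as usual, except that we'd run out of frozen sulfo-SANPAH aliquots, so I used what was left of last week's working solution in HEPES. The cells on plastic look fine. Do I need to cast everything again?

No, the gels are very likely fine. The old sulfo-SANPAH is almost certainly the culprit: its NHS ester hydrolyses within hours in water, so the collagen would have washed off.

Take unused gels and dissolve fresh powder just before use, at 0.5 to 1 mg/mL in 50 mM HEPES, pH 8.5. Give your usual UV exposure, rinse quickly and add collagen straight away, leaving it overnight at 4 °C. Unseeded gels from the failed coating can usually be redone too.

Seed one first, and you should see spreading within two to four hours. If not, check the UV lamp and collagen before recasting.

When you restock, freeze single-use aliquots in anhydrous DMSO at -80 °C, protected from light. Spent solution stays red, so colour is no guide.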